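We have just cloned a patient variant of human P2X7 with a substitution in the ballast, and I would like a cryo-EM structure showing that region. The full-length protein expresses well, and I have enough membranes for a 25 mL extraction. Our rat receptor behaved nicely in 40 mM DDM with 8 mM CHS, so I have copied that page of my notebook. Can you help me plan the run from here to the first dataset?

Change one number on that page: bring the CHS up to 17 mM, leaving DDM at 40 mM. Human P2X7 depends more on added sterol than rat does. At 8 mM you risk a convincing map of the ectodomain and membrane helices with no usable ballast, which you might wrongly attribute to the substitution.

For your 25 mL, weigh out 0.51 g DDM and 259 mg CHS Tris salt, and leave time to sonicate them into solution. Ordinary premixes contain too little CHS. Extract for 90 minutes at 4 °C in 50 mM Tris (pH 8.0), 150 mM NaCl and 15% glycerol, then spin cold for an hour at 186,000 × g. Use Tris-buffered saline, 5% glycerol, 1 mM DDM and 0.2 mM CHS for affinity capture, followed by gel filtration in 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM.

Support for 17 mM is only qualitative, so classify your first particles in 3D and see what share retain cytoplasmic density. If that share is low and the protein is uncleaved, look at CHS again first.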